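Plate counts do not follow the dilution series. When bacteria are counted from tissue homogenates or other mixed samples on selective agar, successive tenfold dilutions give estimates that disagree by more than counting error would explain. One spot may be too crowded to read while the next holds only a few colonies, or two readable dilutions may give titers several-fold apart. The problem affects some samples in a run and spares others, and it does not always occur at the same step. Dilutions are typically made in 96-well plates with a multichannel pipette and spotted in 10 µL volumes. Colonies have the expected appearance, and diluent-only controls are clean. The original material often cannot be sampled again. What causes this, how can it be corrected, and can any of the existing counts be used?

The likeliest cause is uneven transfer or mixing, since the fault moves between samples and steps. A loose or debris-blocked tip underdelivers, producing a sudden drop, while reused tips carry cells forward. Check tip levels, transfer 20 µL into 180 µL, mix ten times, and change tips at every step.

Clumps are next. Homogenize thoroughly, pass through a 70 µm strainer, and use wide-bore tips for the first transfer. The selective agar may also inhibit sparse cells while crowded ones survive, which calls for a milder formulation. If you are counting Pseudomonas aeruginosa on LB-triclosan, handling in PBS can bring this on by sensitizing the cells to triclosan, so try Vogel-Bonner minimal agar without triclosan. Antibiotic carryover does the reverse, suppressing the least diluted spots, and is reduced by washing.

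To distinguish these, spike spare homogenate, make duplicate series in tubes and plates, and spot onto selective and nonselective agar. Better results in tubes implicate pipetting, scatter in both suggests clumps, and a drop only on selective agar implicates the medium, alone or together with the diluent. If spots remain erratic, spread 100 µL. Refrigerate future homogenates until plates are read, and freeze a glycerol aliquot.

Many existing counts are usable. Where adjacent dilutions agree within Poisson error, divide total colonies by the total volume of original sample plated. Report discordant samples as ranges, and check whether conclusions hold at both extremes. If the agar is responsible, treat counts as minimums. Apply one rule to all groups, blind to treatment.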